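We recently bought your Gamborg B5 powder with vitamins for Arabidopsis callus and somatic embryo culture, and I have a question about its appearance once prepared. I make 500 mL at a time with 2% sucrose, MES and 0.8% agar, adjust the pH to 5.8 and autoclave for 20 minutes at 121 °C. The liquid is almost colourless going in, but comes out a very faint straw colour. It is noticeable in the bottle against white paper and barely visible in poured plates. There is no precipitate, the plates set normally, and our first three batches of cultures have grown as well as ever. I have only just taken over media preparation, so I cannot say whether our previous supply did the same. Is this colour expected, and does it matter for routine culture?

Yes, a faint straw colour is normal and does not matter for routine culture. Autoclaving breaks down a little of the sucrose into coloured products, and agar adds a slight tint of its own. With no precipitate, a normal set and healthy cultures, you can carry on as you are.

To keep batches consistent:

1. Stay with your 20 minute cycle and unload once it is safe, since extra heat deepens the colour.
2. Cool to about 55 °C and pour, avoiding long holds or repeated remelting.
3. Photograph a good bottle against white paper as a reference.

If a batch ever comes out distinctly amber or brown, check the autoclave cycle and pH, and remake it.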